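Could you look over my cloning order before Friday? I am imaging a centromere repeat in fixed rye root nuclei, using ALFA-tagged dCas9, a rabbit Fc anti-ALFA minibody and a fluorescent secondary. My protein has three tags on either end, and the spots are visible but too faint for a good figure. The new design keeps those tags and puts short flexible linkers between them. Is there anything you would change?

Yes, order six tags on either end. Short linkers bring no measurable improvement, so your redesign would probably look just as faint. With minibody and secondary detection, brightness tracks tag number almost proportionally between three and twelve, and going from six in total to twelve should roughly double yours. Keep the linkers if you like, but stop at that count, because twelve on either end gives weaker spots and higher background. The evidence covers only one plant repeat, so stain old and new proteins side by side at matched concentrations to confirm the gain.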